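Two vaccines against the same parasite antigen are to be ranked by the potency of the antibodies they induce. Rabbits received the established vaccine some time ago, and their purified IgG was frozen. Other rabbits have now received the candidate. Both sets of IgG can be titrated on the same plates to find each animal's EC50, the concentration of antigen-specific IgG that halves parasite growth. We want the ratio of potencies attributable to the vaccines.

Write log EC50 = vaccine + cohort + assay run + animal noise. Sharing plates cancels the run term, and averaging shrinks the noise, leaving the vaccine difference plus the cohort difference. Limited evidence suggests that cohorts alone can differ two- to threefold, even per microgram of specific IgG. To cancel that term, randomize one batch of rabbits between both vaccines, immunize concurrently, and take their geometric mean EC50 ratio. Use frozen samples only diagnostically: original versus repeated values reveals drift or damage. If those agree, frozen versus fresh comparator estimates the cohort or lot effect.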